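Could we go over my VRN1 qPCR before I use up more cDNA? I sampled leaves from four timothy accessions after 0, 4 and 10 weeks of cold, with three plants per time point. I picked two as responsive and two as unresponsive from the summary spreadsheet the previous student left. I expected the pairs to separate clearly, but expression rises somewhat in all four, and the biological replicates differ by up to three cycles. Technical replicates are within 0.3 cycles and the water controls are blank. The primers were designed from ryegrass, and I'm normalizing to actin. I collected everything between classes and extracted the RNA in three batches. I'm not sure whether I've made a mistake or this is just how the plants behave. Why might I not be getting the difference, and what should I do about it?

My best bet is that this is real. Cold can induce VRN1 even in timothy that hardly needs chilling to flower, so your pairs may not differ in leaf expression. However, three plants with an eightfold spread could also hide a difference.

Before using more cDNA, check these in order:

- The labels may be unreliable. Find the raw heading data and how "responsive" was defined. Timothy's final leaf number often stays flat even when cold advances heading, and 20 hour days can replace cold, so leaf counts or very long days could have made responsive accessions look unresponsive. If so, or if the data are missing, compare heading in chilled and unchilled plants under 16 hour days.
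- Plants within an accession differ genetically, since timothy outcrosses. Next time, split five or six plants per accession into clones across the time points.
- Sampling time or extraction batch may add noise. Plot actin Cq and delta Cq against both. If normalizing removes the spread, it was mostly RNA input. In future, take the youngest expanded leaf at a fixed time after lights on, and mix treatments across batches.
- Actin may shift with cold. If its Cq tracks chilling at equal input, validate two other references, such as eIF4A and EF1 alpha.
- Ryegrass primers may match timothy's gene copies unevenly. Check your existing melt curves, then use pooled cDNA for a dilution series (90 to 110% efficiency), include a no-RT control and sequence the product.

If these checks pass, report induction in all four and let heading dates define responsiveness.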